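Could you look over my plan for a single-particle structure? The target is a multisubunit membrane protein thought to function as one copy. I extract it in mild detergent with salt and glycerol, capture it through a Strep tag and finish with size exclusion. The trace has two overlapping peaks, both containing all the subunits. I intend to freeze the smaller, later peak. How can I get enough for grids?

Try adding 200 mM arginine at solubilization and keeping it present until the protein has left the affinity resin. Adjust the pH after adding it, work cold, and use your usual arginine-free buffer for size exclusion.

Your earlier peak may contain complexes that paired after leaving the membrane. Scaling up would still sacrifice that share, while imaging it could reveal a conformation imposed by the contact. Arginine favors single copies of the mitochondrial SAM complex, probably by weakening nonspecific interactions, but its usefulness for your target needs checking.

To find alternatives, heat purified protein with various additives from 20 to 95 °C at 1 °C per minute, including buffer and water controls. Record both unfolding and aggregation. Stability says nothing definite about copy number, so introduce promising additives at extraction and compare treated and untreated preparations on blue-native PAGE, including the final concentrates. Adopt the lowest dose that gives mostly single complexes with all subunits present on SDS-PAGE. If the larger species proves to be a native assembly that you want, do not suppress it.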